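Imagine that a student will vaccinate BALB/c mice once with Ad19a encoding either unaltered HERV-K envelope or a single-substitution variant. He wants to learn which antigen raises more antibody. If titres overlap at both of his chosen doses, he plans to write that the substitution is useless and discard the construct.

1. What would that quick conclusion get wrong? It extends an adenoviral tie to every format. In mice, such a variant can induce stronger antibody responses than wild type as mRNA or adjuvanted protein.

2. Does using two doses protect him? No. The advantage can stay hidden across several adenoviral doses.

3. What should he do? He should keep the variant, prime and boost about ten mice per construct intramuscularly with 1.5 µg of mRNA in lipid nanoparticles, and compare those groups' ELISA titres before deciding.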